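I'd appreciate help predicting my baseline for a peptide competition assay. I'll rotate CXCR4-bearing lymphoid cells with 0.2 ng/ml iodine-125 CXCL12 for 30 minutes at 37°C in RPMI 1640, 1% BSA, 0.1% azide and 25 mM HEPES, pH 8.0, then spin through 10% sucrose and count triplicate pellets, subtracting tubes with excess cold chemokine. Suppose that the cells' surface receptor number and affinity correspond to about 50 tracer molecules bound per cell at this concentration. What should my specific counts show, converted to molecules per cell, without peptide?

Your tracer is roughly 25 pM, well below the nanomolar dissociation constant, so most receptors remain free. The figure of 50 describes surface binding, whereas the pellet also contains anything taken inside. At 37°C, CXCR4 internalises bound CXCL12 within minutes, and spare receptors keep capturing fresh tracer. Excess cold chemokine blocks this uptake too, so it counts as specific binding.

Azide is meant to prevent that, but it only inhibits respiration. RPMI supplies glucose, and cultured lymphoid cells can maintain considerable ATP by glycolysis, so the block is probably incomplete. Internalising just 3% of bound tracer per minute for 30 minutes would nearly double the signal. An acid wash of parallel tubes would measure the internal share. For surface binding alone, incubate to equilibrium at 4°C.

As written, expect more than 50 molecules per cell, perhaps 70 to 150 as a rough estimate, and close to 50 only if azide stops uptake in your cells. That still gives a usable competition baseline, but it represents binding plus uptake.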